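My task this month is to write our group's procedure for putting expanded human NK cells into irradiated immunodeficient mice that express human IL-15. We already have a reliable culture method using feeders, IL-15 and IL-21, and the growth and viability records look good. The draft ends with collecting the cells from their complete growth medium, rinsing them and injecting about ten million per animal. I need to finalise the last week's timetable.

A rinse at harvest leaves the cells activated, and some donors' cells can then make mice lose weight within two days. I will instead specify washing and reseeding in entirely cytokine-free medium two to four days before transfer, with two as the default. Even IL-15 comes out, and engraftment should hold. Irradiation goes four days before injection, starting at 0.9 Gy for NOG-IL-15 mice. This has not worked uniformly across labs, so the procedure will require a trial run per donor, with daily weights, blood counts and irradiation-only animals.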